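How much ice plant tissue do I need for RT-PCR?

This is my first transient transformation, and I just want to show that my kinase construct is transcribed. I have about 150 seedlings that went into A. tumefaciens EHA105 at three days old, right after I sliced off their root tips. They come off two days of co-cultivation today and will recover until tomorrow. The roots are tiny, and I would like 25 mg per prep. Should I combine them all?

Most people would start by pooling the roots, assuming that expression must be strongest beside the cut. In this system, that risks a false negative. Slicing off the tip does raise the transformation rate, but EHA105 gives expression mostly in cotyledons, and GUS staining shows none in roots. Pool cotyledons instead. Grinding entire seedlings would probably just dilute your transcript.

Weigh some spare cotyledon pairs and divide 25 mg by the mass per pair. At 0.5 mg per pair, for example, you would need 50 seedlings per prep, and roughly three in four should supply some expressing tissue. Check that this mass suits your column. Tomorrow, clip, blot and freeze the cotyledons without delay. Include a plant reference transcript, a no-RT reaction and a plasmid control.

This pattern is not widely tested, and RT-PCR might find traces in roots that staining misses. Confirm it by staining whole seedlings infected with intron-containing GUS, which the bacteria cannot splice. If you get only the reference band, do that before rebuilding your construct.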